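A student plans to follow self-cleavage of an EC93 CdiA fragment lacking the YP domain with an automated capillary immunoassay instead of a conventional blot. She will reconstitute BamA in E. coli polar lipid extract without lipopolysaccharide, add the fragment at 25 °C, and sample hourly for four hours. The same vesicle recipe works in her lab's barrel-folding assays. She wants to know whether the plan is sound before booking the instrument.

**Does good barrel folding justify her vesicle recipe?**

No. A lipid validated for one activity is not thereby validated for another. Extract supports Bam-catalysed folding, yet CdiA cleavage can be undetectable in it while proceeding efficiently in DMPC (14:0 phosphatidylcholine). The reason is unknown.

**Will the new instrument or the extra time points protect her?**

They will not, because the difference arises in the reaction tube, before anything is detected. She could record a flat time course and wrongly conclude that working proteins are inactive.

**What should she run instead?**

She should reconstitute BamA in DMPC and make empty DMPC liposomes alongside it. Each reaction needs 1 µM fragment, diluted from urea, with either about 2.5 µM BamA or the matching amount of empty vesicles. The temperature must stay at 25 °C, since DMPC melts near 24 °C. By four hours she can expect over 70% cleavage with BamA and about 10% without. She should switch lipids before booking, and count only cleavage above the empty-vesicle value as receptor-dependent.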